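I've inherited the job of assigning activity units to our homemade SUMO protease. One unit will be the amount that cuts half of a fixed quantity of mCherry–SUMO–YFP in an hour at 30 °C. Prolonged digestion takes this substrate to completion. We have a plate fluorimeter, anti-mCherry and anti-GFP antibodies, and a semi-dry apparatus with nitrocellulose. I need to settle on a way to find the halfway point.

It's tempting to look for the dilution where product and substrate signals match. But matching signals mean matching amounts only if the two substances register equally. Where the product registers weakly, the signals cross long after the true midpoint.

On an anti-mCherry blot, my product would be the liberated mCherry–SUMO, which may or may not register as weakly as free mCherry can. I could need nearly complete digestion to make the bands look equal, so I'd underrate the stock and everyone would use too much.

The risk is real, since these blots can report five to nine times less cleavage than blots for the fusion's other half. That comes from one narrow set of conditions, with poor transfer of free mCherry as an unproven explanation. I need a factor measured on my own bench.

I'll define the unit by FRET loss in the fluorimeter, with undigested substrate as zero and a complete digest as 100%. To cross-check, I'll blot the dilution series with each antibody, including equal amounts of those two controls on each membrane. The complete digest's product signal divided by the undigested control's precursor signal gives k. Each lane's cleaved fraction is then P/(P + kU), where P is product and U is precursor. If k were 0.1, an apparent 10% would mean 53%. The corrected midpoints should agree with the fluorimeter before I label any tubes.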